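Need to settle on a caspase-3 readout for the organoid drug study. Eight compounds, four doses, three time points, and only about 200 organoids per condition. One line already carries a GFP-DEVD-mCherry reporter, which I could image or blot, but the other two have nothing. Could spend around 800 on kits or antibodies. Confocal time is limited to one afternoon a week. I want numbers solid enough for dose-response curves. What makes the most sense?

I'd use a luminescent plate assay, such as Caspase-Glo 3/7 3D, on all three lines, assuming you can get to a luminometer. You have 288 conditions before replicates, which is too many for blots or one confocal afternoon a week. It measures caspases 3 and 7 together, which is usually fine for apoptosis.

1. Use white 384-well plates with roughly 20 to 40 similarly sized organoids in 20 µL per well, in triplicate. Check first that signal is linear with organoid number.
2. Pilot the timing with vehicle and a couple of compounds at top dose, perhaps at 8, 24 and 48 hours. Caspase activity peaks and then falls, so a late reading can make a potent dose look weak.
3. If the design is flexible, trade time points for doses. Seven or eight threefold dilutions at one good time will define an EC50 much better than four doses at three times.
4. Include matched DMSO, matrix-only blanks and 1 µM staurosporine on every plate. Take brightfield pictures before lysis so you can normalise to organoid area.
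5. Add an equal volume of reagent, shake, and read after a fixed 30 to 60 minutes. Aim for three independent runs.

Get a quote before committing. Your full design in triplicate needs about 17 mL of reagent per run before controls, so repeats could well exceed 800. Screening at one time point and repeating only the active compounds with more doses will stretch the money.

If all three time points are essential, buy Ac-DEVD-AMC and make your own lysis and assay buffer. It is far cheaper per well and reads at about 360 nm excitation and 460 nm emission, but is less sensitive, so pilot it with more organoids per well.

Save the reporter line and confocal time for confirming the timing of your best two or three hits.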